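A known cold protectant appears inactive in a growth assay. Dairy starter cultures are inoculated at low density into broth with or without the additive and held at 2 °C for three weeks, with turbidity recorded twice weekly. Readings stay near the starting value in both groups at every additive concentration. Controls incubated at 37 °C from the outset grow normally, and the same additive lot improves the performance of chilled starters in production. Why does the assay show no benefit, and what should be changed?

The assay measures growth at a temperature at which the cultures cannot grow. Dairy starters barely multiply below about 8 to 10 °C, and thermophilic strains need considerably more warmth. A protectant preserves survival and the ability to restart, without necessarily lowering that limit. Live, injured and dead but intact cells all scatter light similarly, so both groups stay flat however well it works. The 37 °C control only shows that the inoculum and broth were sound, whereas production tests performance after rewarming.

The assay should therefore be changed to cold storage followed by warm recovery:

1. Chill identical suspensions at about 10⁷ to 10⁸ CFU/ml, with and without the additive, using three independent cultures. Prepare separate tubes for days 0, 7, 14 and 21 so that sampling does not warm the rest.

2. At each time, dilute 1:100 into fresh, warm broth and record turbidity every 15 to 30 minutes at 37 °C. Protected cultures should reach a set threshold sooner. Avoid relying on an overnight reading, because both groups may reach the same plateau.

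3. Plate dilutions in parallel, on M17 for lactococci and streptococci or MRS for lactobacilli, and express survival relative to day 0. Higher counts indicate better survival, while equal counts with faster recovery indicate less injury.

4. Include a control that receives the additive only at rewarming, at the carried-over concentration, to separate cold protection from simple growth stimulation.

5. For the result closest to production, inoculate milk and measure the time to a fixed pH drop. This is also the better main readout if no plate reader is available.

If the original tubes are still cold, the quickest check is to move them to 37 °C now and compare how soon they become turbid.

Should both groups recover equally, check that the untreated cells actually lost activity. If they did not, extend storage. If they did, match the production medium, growth phase at harvest and cooling rate.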